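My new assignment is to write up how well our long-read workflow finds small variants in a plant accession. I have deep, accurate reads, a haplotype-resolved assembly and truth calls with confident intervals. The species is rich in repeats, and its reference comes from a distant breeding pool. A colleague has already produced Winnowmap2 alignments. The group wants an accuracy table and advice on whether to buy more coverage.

A rushed report would blame false calls on the caller or on shallow data and recommend more sequencing. That could make things worse. Wherever this accession has DNA the reference lacks, its reads may stack on related repeats, and added depth only strengthens the false alleles. Neither high mapping quality nor confident intervals will protect me. The damage can exceed anything caused by polyploidy.

First I'll realign with minimap2, which I expect to score better here despite being level with Winnowmap2 on human data. That expectation is only lightly tested, so I'll compare them at several depths with identical calling settings, tabulating precision P, recall R and F1 = 2PR/(P+R). If minimap2 generated the truth calls, I'll flag the possible bias.

Then I need reads whose origins I know. I'll simulate them from the assembly at 10-fold and 30-fold, and call variants before and after keeping only those with most bases from one-to-one regions. Should precision recover and the depth penalty vanish, I'll propose benchmarking a closer reference or pangenome before buying coverage.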